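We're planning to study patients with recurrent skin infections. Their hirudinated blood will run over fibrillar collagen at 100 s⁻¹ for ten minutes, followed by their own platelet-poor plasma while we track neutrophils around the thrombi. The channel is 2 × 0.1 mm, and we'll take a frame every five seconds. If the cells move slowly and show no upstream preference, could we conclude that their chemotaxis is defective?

You would be judging a response after withdrawing something that may sustain its stimulus. In any such test, cells that can't follow a signal look much like cells that have no signal to follow.

Neutrophils probably navigate by substances released as fresh platelets join a thrombus, and your plasma largely ends that recruitment. Even healthy cells lose speed and direction after a buffer wash or when flow stops. The separate roles of platelets, red cells and plasma are unresolved, so you can't assume that plasma prevents this. That result therefore wouldn't establish a defect, and you could end up assigning one to normal cells.

Drop the plasma step and track during continuous whole-blood perfusion, with the thrombi still growing. Label the blood directly, load 0.6 mL plus dead volume, and hold 20 µL/min, your 100 s⁻¹, through ten minutes of growth and twenty of recording. Treat healthy donors identically, and check that their cells head upstream and lie nearer to thrombi than matched random tracks do. Use several, since roughly one in five may lack significant proximity. A patient's aimless tracks become informative only when those controls work and the patient's own thrombi keep growing under flowing blood.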